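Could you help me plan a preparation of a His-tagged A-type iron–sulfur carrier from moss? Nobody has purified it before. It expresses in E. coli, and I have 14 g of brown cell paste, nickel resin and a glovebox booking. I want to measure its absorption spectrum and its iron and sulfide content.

Those measurements reflect both the cluster acquired in E. coli and whatever purification did to it. Air can change cluster type or ligands without unloading a protein, yet mouse ISCA1 can precipitate anaerobically and survive air. Results vary between labs, so test yours.

Purify half the paste in air and half anaerobically, using identical buffers. Compare UV-visible spectra first. If they differ, default to anaerobic purification. If they match, choose whichever recovers more soluble, loaded protein. If only air works, verify cluster type independently by whole-cell Mössbauer spectroscopy. Keep transfer assays anaerobic.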